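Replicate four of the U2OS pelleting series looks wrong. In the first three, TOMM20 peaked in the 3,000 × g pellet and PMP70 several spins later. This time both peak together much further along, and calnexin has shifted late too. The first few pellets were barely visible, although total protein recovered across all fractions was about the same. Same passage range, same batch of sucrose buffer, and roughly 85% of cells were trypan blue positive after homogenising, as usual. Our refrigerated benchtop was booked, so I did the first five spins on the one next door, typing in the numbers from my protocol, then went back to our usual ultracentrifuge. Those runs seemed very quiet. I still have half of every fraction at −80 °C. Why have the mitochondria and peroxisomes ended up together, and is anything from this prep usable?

The borrowed centrifuge was almost certainly set to rpm instead of × g. In a small rotor, 3,000 rpm gives only about 800 × g, explaining the quiet runs and tiny pellets. Mitochondria, peroxisomes and some ER stayed suspended, then pelleted together in the harder spins.

1. Confirm by checking its display mode or run history. Calculate the actual force as 1.118 × 10⁻⁵ × radius in cm × rpm².
2. Exclude this replicate from the map. Re-spinning won't rescue it, because freezing and thawing damages organelles.
3. Keep the fractions for antibody or digest tests. The cytosol should still be valid, as the final spin was unchanged.
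4. Repeat with fresh cells in RCF mode, checking the 3,000 × g pellet before continuing. Three good replicates will support a map meanwhile.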